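How could deleting an important gene appear to do nothing? Conditional knockout mice carry inserted DNA that should be harmless until an enzyme cuts the gene out. In one Atf4 line, the insertion already wrecks splicing, so the controls lack the protein too. Any control that starts with the defect will disguise what normal looks like.

Let's try that idea on another problem.

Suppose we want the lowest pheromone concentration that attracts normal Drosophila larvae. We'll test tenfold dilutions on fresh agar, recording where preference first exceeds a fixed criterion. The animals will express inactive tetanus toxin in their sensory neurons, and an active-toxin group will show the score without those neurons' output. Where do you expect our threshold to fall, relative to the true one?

Our reference larvae, like those mice, carry something that we have simply declared harmless. If it weakens their response, they may need more pheromone to reach the criterion. We would set the threshold too high and call the species less sensitive than it is.

The mouse defect is complete and understood. The larval one is partial, doesn't always appear, and has no proven cause. But at low doses, inactive toxin can give attraction between that of non-expressing and silenced animals. So run the dilution series in matched larvae expressing neither toxin, and read the threshold from their curve. Test the inactive group alongside at each dose, because its scores may underestimate normal attraction and no single factor will correct them.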